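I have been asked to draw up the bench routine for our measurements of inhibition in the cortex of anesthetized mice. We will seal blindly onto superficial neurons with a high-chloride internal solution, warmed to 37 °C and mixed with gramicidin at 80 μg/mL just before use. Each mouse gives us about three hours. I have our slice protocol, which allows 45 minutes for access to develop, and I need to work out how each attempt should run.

The line I must change is the 45 minutes. With this warm, fresh, concentrated mixture, good patches in vivo fall from around a gigaohm of series resistance (Rs) to around 50 MΩ within 10 minutes. Those still above 100 MΩ then reportedly never become usable, so copying the slice allowance would cost me 35 extra minutes per failure.

I will start a timer at the gigaseal and apply −10 mV steps, logging every 30 seconds. Rs in MΩ is 10 divided by the transient's peak in nA. When it levels off below 100 MΩ, I record. If it is above that at 10 minutes, I change pipettes, even if it is creeping down.

A quick fall should not alarm me. My sign of rupture will be a sudden, lasting shift of the GABA-A reversal potential toward 0 mV.

This deadline rests on one laboratory's experience, so I will plot Rs against time for all my early attempts. If most fail, I will remake the solution before considering a longer wait.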